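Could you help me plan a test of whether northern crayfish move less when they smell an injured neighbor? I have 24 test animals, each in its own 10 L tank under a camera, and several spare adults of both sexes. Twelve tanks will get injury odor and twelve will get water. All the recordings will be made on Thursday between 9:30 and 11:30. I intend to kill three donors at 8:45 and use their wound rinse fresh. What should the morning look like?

Use fresh rinse, as you propose. Fresh preparation becomes a problem when testing lasts days or weeks, because killing a new donor each day uses extra animals and confounds donor with day. In that case, you would pool once and freeze daily portions at −20°C. Your last recording ends less than three hours after preparation starts, so one fresh batch covers every tank within its working life of about 3.5 hours.

1. Assign treatments at random beforehand, spreading the water controls across the room and the morning.
2. Chill three donors, including both sexes, for ten minutes. Kill them by splitting along the midline, without chemical anesthetics.
3. Cut across both claw palms and three abdominal joints. Flush each of the ten cut faces with 10 mL of water, collecting 100 mL per donor.
4. Filter and combine the rinses. Mix 30 mL with 270 mL of water, which covers twelve doses with three to spare.
5. Add food odor and record a five-minute baseline. Require at least 30 seconds of movement, since a resting crayfish cannot slow down.
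6. Add food odor again, deliver 20 mL of diluted rinse or water within about 5 cm of the animal, and record five more minutes.
7. Score time moving as (after − before)/before, and compare the groups. Discard the leftover rinse.

Exposure is donors per liter of working solution multiplied by dose volume and divided by tank volume. Yours is 1 × 0.02/10, or 0.002 donors per liter, which should be ample. Active cue will give more negative scores than water.

If you later extend the work over several days, remember that laboratories have had mixed results with frozen cue, and check a thawed portion against water first. Thursday's experiment needs no freezer.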